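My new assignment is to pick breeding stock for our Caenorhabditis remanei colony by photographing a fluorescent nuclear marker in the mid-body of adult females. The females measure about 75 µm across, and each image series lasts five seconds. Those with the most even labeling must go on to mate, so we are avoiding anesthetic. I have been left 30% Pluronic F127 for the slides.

I should expect these adults to need flattening. Similarly sized C. elegans move around 120 µm per series in gel alone, and around 25 µm with 40 µm spacers. Friction holds them to 1–2 µm once they are squeezed to half their width or slightly less, which they tolerate for ten minutes. I will add 30 µm beads to cold gel and seat the coverslip on them, giving compression of 1 − 30/75 = 0.6. Other labs' outcomes are mixed and my species differs, so I will verify stillness and recovery on spare females.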